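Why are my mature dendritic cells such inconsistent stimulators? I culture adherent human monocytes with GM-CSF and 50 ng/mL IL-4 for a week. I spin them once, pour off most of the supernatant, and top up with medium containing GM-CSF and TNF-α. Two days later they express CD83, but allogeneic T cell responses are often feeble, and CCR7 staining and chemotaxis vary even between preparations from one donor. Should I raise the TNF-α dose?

Look first at the liquid left above your pellet. If 0.3 mL remains and you top up to 5 mL, you could have as much as 3 ng/mL IL-4 in the maturation culture. Just 1 ng/mL reduces CCR7 under TNF-α, and continued IL-4 also weakens migration and T cell stimulation. Pouring leaves a different amount each time, which could explain some of your scatter. Extra TNF-α would leave that carryover in place.

Start by pooling the floating and attached immature cells, centrifuging, and aspirating the supernatant. **Then wash the pellet two or three times, filling the tube with cytokine-free RPMI each time.** Do this before TNF-α goes in, since suppression begins within hours.

Plate in fresh RPMI supplemented with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL, and collect after 48 hours. They will remain viable dendritic cells over those two days. Don't swap in IL-13, as it lowers CCR7 too.

On your first few donors, divide the washed cells three ways: matured as above, matured with 25 ng/mL IL-4 added back, and left immature. Use CD1a and DC-SIGN to establish identity. Add CD25 to your CCR7 and CD83 panel, because IL-4 encourages CD83-positive cells that lack the other two.

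Next, give the cells five hours to cross 8 µm pores toward CCL19 or CCL21 at 500–1000 ng/mL, in RPMI with 1% human albumin. IL-4 can increase movement without chemokine, so subtract a separate medium-only value for every group. Run your T cell assay on those same groups with one responder donor.

That comparison is worth doing because people's cells differ in sensitivity, and the support comes from only one lab using serum-containing medium. Whether withdrawal helps in PGE₂ cocktails or in vivo is unknown.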